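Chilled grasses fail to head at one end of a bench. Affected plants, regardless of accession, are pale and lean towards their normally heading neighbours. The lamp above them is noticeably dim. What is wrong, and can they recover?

The plants are almost certainly short of light. Pallor and leaning across accessions point to the dim lamp, and if it also extends the day, that end may be missing the long-day signal needed for heading after chilling. Most should recover, because vernalization generally persists for some weeks at moderate temperatures.

Replace the lamp, or its driver or ballast if a new one is also dim, and move the plants into good light meanwhile. Aim for roughly 200 to 400 µmol per square metre per second at leaf height, for at least 16 hours a day, at 15 to 20 °C. Step the light up over a few days if they are very soft, and water cautiously, as shaded pots dry slowly. Compare readings along the bench after dark, when daylight cannot hide the fault. A phone light meter is adequate for that comparison.

To see how far they have got, slit a few of the largest tillers lengthwise and examine the growing point with a hand lens.

- A tiny, healthy head means flowering is only delayed, and emergence should follow in roughly two to four weeks.
- A short, smooth dome means the tiller is still vegetative. It may yet respond to proper long days, so allow four to six weeks.
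- A brown or shrivelled head has aborted. That tiller is lost, although others on the plant may still flower.

New growth should be greener within a week or two. If it stays pale, check for waterlogged roots and give a balanced feed. If plants green up but remain vegetative after six weeks, let them tiller well and chill them again for 10 to 12 weeks at about 5 °C under short days.

Flag these plants in your records and leave their heading dates out of accession comparisons, since they could be mistaken for having a greater cold requirement. Rotating pots weekly will spread any remaining unevenness next time.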